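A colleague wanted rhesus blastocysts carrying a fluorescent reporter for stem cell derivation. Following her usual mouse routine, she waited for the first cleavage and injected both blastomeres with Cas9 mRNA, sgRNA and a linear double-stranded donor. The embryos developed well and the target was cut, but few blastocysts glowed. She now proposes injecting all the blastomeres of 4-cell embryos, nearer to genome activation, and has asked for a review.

The most useful change is to inject earlier. Waiting for two cells roughly doubles knock-in in mice, but in cynomolgus macaques the zygote is the best target, the 2-cell embryo is much poorer and the 4-cell embryo is poorest. Approaching genome activation does not rescue the rate, and neither does reaching every blastomere.

She should look for two pronuclei from about six hours after sperm injection, then deliver 1–3 pl containing Cas9 mRNA and donor at 100 ng/µl each and sgRNA at 50 ng/µl. To gain more, she should include CasRx mRNA at 100 ng/µl and three or four guides matching rhesus POLQ at 50 ng/µl each. This temporarily weakens microhomology-mediated end joining, leaving more breaks available for repair from the donor.

Applying this to rhesus is an extrapolation from limited cynomolgus evidence, so a concurrent 2-cell group is reasonable if embryos allow. She should also divide at least three collections between POLQ and control guides, verify knockdown by quantitative RT-PCR, score positive blastocysts per injected embryo and sequence both junctions before deriving lines.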